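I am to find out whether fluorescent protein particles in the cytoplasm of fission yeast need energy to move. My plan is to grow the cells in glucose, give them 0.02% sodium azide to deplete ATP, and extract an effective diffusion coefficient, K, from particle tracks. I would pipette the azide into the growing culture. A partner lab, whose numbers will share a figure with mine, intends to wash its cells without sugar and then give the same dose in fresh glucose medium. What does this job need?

First, we need to agree on how the azide goes in. In glucose-grown budding yeast, this dose added directly slows the GFA1 messenger RNA particle and the POA1 chromosome locus about twice as much as it does after a sugar-free wash. That is not established for my organism or particles, but if it carries over, our figure would show a handling difference as biology.

Before we combine anything, I will do the following.

1. I will split one log-phase culture between direct addition and the partner's exact wash procedure.
2. I will give each arm its own control, handled identically but without azide, and match cell density and medium pH, at about 5.8.
3. After 30 minutes, I will image the same reporter in all four samples every 0.5 seconds for a minute.
4. I will calculate each arm's slowing as 1 − K(treated)/K(control).

If the values agree, either procedure will do for this reporter under these conditions. If they differ, both labs keep to one. Before naming a cause, I would then measure ATP by luciferase assay, internal pH with the calibrated fluorescent sensor pHluorin, and cell volume. In either case, I cannot call the motion ATP-driven from slowing alone, since acidification or shrinkage can slow particles in budding yeast with little ATP loss.

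My benchmate asks, "What makes the two come out differently in budding yeast, and would knowing change your plan?"

The procedures acidify the cell interior very differently, which may be the reason, though pH could merely be tracking azide uptake or shrinkage. My plan does not depend on the answer, because fixed delivery and matched controls keep the comparison fair under any of those explanations. I will ask both labs to adopt one written procedure now, and run the split culture before comparing across procedures.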